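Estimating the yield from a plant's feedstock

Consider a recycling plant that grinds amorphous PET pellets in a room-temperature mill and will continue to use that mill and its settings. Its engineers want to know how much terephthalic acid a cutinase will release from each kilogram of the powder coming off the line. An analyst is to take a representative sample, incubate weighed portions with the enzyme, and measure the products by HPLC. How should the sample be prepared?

It should be assayed as received. Grinding can turn mobile amorphous PET into rigid amorphous PET while crystallinity stays the same, which matters when a powder is meant to stand for its unground source. Here, however, the powder itself is the subject, and whatever the mill does to it belongs in the answer. A specially pre-frozen batch would represent a feedstock that the plant does not use. The analyst therefore incubates the delivered powder, subtracts an enzyme-free blank, and reports terephthalic acid released per kilogram of dry powder.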